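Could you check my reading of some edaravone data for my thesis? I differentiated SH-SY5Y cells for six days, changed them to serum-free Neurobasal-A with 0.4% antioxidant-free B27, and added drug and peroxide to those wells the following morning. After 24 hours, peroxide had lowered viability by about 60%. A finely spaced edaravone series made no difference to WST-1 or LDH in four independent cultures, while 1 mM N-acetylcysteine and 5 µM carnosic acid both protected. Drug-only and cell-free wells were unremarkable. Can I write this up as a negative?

A quick verdict that your medium hid the effect would be mistaken about your setup and would cost you a needless repeat. That concern arises when cells are treated in DMEM with 1% serum, where some protectants look inactive although N-acetylcysteine still works. The remedy is a day in Neurobasal-A with antioxidant-free B27 before dosing, which your cells had. Your carnosic acid wells also show that a medium-sensitive protectant could be detected at this level of damage.

Go ahead with the normal analysis. For each culture and readout, subtract the peroxide-only signal from the edaravone-plus-peroxide signal, divide by vehicle minus peroxide-only, and multiply by 100. Plot this percent protection against concentration with confidence intervals, treating the four cultures as your replicates. Show both positive controls alongside, and use the upper confidence limits to say how much benefit remains plausible.

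Then state that edaravone gave no detectable protection in differentiated SH-SY5Y cells in this medium at about 60% peroxide injury. Keep the claim that narrow, because primary neurons or other insults may give another answer.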